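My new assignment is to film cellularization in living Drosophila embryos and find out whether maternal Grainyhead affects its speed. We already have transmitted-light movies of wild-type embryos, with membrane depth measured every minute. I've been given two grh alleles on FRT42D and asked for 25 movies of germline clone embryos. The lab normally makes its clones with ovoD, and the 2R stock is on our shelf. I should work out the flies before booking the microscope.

If I rushed into our routine cross, I would get essentially no straight-winged daughters and might blame sick stocks. They should make up a sixth of the adults, but the common 2R ovoD chromosome is lethal over grh. It probably carries its transgene in that gene. This hasn't been established by mapping, but I can confirm the lethality by counting adults from an unheated cross.

I therefore need FRT42D ubi-GFP males, which I'll put with hsFLP; FRT42D grh/CyO virgins. Their larvae will get 37°C for one to two hours, two days running, as my first attempt. I'll keep the virgin daughters carrying grh over GFP and give them wild-type mates, since my question concerns the maternal supply.

Any germline that stays heterozygous will put GFP into all its eggs. The embryos I want are thus the dark ones, and I'll pick them by hand before mounting. Eggs from the GFP stock and from plain flies will show me what bright and dark look like. Sisters that had no heat shock should produce essentially only bright eggs.

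Nothing removes the nonrecombinant germlines, so sorting will be the slow part. A trial collection will give me the dark fraction, d, and the fraction recovered at a stage suitable for filming, s. I'll plan to inspect 25/(d × s) embryos.

I'll align the movies by developmental stage, hold temperature constant, and report the spread of rates. Any defect must recur in clones of the second allele. Deficiency fathers are a useful further test, but can't exclude a linked maternal-effect lesion.

If I later remove zygotic grh too, staining afterward for a paternal ftz-lacZ balancer could mislead me, because it may not show without maternal grh. Unless about half the embryos stain, I'll validate some other marker or leave their zygotic genotypes unassigned.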